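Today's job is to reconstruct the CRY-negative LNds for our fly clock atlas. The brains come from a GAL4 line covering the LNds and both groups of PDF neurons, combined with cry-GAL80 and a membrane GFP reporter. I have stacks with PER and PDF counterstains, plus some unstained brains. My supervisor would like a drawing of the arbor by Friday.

I can't assume that everything green is my target, because cry-GAL80 can leave whole CRY-positive groups labeled. Every cell type in the parent line stays on my sheet until counterstaining shows it lacks GFP. I'll identify the somata brain by brain, stain the spares for CRY, and trace the known arbors of any unwanted cells first. The leftovers are provisionally my target's, pending confirmation with a cleaner, independent driver. If CRY-positive LNds remain labeled and share the target's path, that stretch stays unassigned on Friday.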